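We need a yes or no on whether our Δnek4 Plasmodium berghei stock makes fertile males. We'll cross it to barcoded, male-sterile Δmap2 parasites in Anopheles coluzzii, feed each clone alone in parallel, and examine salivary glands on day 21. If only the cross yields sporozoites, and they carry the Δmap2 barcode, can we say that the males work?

Self-fertilization by a leaky parent is the obvious objection, and your single-clone feeds cover it.

You are also borrowing a deletion for one of its effects, and a missing protein may be missed elsewhere in the life cycle. Indeed, Δmap2 appears not to be neutral after fertilization. In pooled screens, its barcode share falls below the expected 50% and fluctuates in mosquitoes, possibly because sporozoites develop badly. People who measure frequencies should therefore prefer Δhap2.

That defect may well operate in your cross, but it could only remove offspring. It cannot create sporozoites without fertilization, and your conclusion depends on their presence alone. Go ahead with Δmap2, and if the result is as you describe, record the males as fertile.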